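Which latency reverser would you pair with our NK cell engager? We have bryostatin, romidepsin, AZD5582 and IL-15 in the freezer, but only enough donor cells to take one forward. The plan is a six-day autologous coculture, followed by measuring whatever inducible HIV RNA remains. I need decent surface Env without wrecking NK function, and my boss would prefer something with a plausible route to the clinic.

I'd take IL-15. It supports NK survival and killing, and has the clearest clinical route, since the superagonist N-803 has already been tested in people with HIV. The catch is that it reverses latency modestly, so Env may be limiting.

Start at 10 ng/mL, replenish on day three, and use an NK:CD4 ratio around 1:1 with antiretrovirals throughout. Compare vehicle, IL-15, engager and the combination. The key comparison is combination versus IL-15 alone, because IL-15 boosts killing by itself. On day six, remove the NK cells and restimulate equal viable CD4 numbers, recording total recovery because IL-15 also drives proliferation.

AZD5582 would be my second choice, at around 100 nM, and becomes more attractive if your engager already contains IL-15. It has good animal evidence for reactivation, but variable activity ex vivo and a less developed clinical path. I'd pass on romidepsin, which can impair NK function and often induces RNA with little protein. Bryostatin can induce more strongly, but promotes CD16 loss and is difficult to dose clinically. As a PKC agonist, it may also lower restimulated RNA by itself and hide your engager's effect, so you'd need to check it against vehicle in each donor.

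Surface Env is usually too rare to measure reliably in these samples, so first confirm engager activity with healthy donor NK cells and Env-expressing targets. That makes a negative result easier to interpret without spending your precious cells.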